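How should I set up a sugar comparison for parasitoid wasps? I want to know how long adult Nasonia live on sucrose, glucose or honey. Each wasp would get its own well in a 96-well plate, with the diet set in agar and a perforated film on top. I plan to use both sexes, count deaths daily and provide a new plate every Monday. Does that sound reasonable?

Best answer: What stands out is the seven days each wasp spends in one covered well. Oregon-R and Canton-S male fruit flies kept singly in film-sealed 96-well plates have poorer four-week survival with weekly changes than with changes every 2–3 days. Your wasps may or may not respond that way, but if they do, you could blame a sugar for deaths caused by housing.

Check before the main experiment. For each sex and diet, keep at least two plates on weekly changes and at least two on changes every 2–3 days. Follow them for four weeks, counting deaths on the same days. If survival is similarly high under both routines, weekly changes will do for an assay that long. If any group fares worse on weekly changes, put all groups on the shorter interval, so that diets are compared under equal handling.

Since you want whole lifespans, also keep wasps in your usual vials, and switch to those if even frequently changed plates fall behind. Until the check is done, transfer every Monday, Wednesday and Friday.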